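When Arabidopsis leaf protoplasts enter whole-cell mode without first forming a gigaseal, holding at negative potentials may cost you the recording. Informal experience with protamine-dipped pipettes, about 150 mM K⁺ inside and 5 mM outside, suggests that inward current often grows until the cell is lost, whereas at a 0 mV command it usually declines and stabilizes within ten minutes. The cause is unknown.

One workable routine is to hold at 0 mV while the current settles and for 20–30 seconds between sweeps. Set that command before contact, since break-in is spontaneous. Check access with small steps. Even a poor seal passes little current near 0 mV, so track background conductance with a brief ramp after a strongly positive step. This background includes both seal leak and any channels that stay open, and can approach half the maximum conductance in usable cells. Reject cells in which it keeps growing or hides the gated current, and improve the seals or preparation if most fail.

A negative hold is still right for cells that remain stable there throughout a recording. If current grows in another preparation, alternate a few cells between your usual hold and 0 mV for ten minutes each, and switch if 0 mV gives better survival with a steady background.

In Arabidopsis mesophyll and bundle sheath protoplasts, roughly two-thirds or more of the voltage-dependent conductance is active at the 0 mV command. Do not use ordinary leak subtraction there, because it removes real current. It is valid only for linear leak measured where the channels are closed.

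One way to measure the conductance is to apply one-second commands from +120 to −160 mV in 20 mV steps, each followed by a 30 ms ramp from +70 to −70 mV. Confirm that the ramp current is linear, divide its slope against voltage by membrane area, and fit these values against step voltage with a Boltzmann curve plus a constant background. Correct all voltages for your liquid junction potential, about −20 mV with a potassium gluconate pipette solution and a dilute chloride bath.

The gated current in these protoplasts is carried only partly by K⁺. With 5 mM K⁺ outside, expect it to reverse about 50 mV positive of the K⁺ equilibrium potential.

For leaf protoplasts that break in before sealing, start at a 0 mV command even though channels stay open, allow about ten minutes for settling, and return there between sweeps.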